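A volunteer watches a sad clip, makes a series of choices, and then watches another. Each clip can lower reported mood about as much as the last, yet by the third round its pull on the choices may be mostly gone. The reason is unknown.

Cells that lack a particular gene can live under constant mild stress. Tests that readily detect a sudden insult may find nothing in them, perhaps because the cells have adjusted, though a fluorescent reporter still registers the stress. With people and cells alike, a history of exposure can leave one measure quiet and another active.

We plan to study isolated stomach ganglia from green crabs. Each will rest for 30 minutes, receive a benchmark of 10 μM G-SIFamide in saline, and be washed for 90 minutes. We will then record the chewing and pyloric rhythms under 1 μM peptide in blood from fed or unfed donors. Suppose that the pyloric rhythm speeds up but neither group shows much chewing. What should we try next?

Before raising the dose, notice that the measurement of interest follows a powerful challenge with the same stimulus. The benchmark occupies the place of the first clip. Chewing may have faded like the effect on choices, with the pyloric rhythm reporting on like the fluorescent cells. We could wrongly decide that blood offers the peptide no help in either feeding state.

Green crabs need their own check, but in Cancer borealis one such benchmark, or one exposure to peptide in blood, suppresses chewing activation for hours and spares the pyloric response. A more sensitive detector, useful for the stressed cells, would not restore a missing rhythm. So move the benchmark to separate ganglia, and give each fresh ganglion one exposure in one blood type. Look for inferior cardiac neuron bursts of a second or longer, without demanding alternation between gastric neurons. If the benchmark was responsible, these ganglia should respond more strongly than pretreated ones.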